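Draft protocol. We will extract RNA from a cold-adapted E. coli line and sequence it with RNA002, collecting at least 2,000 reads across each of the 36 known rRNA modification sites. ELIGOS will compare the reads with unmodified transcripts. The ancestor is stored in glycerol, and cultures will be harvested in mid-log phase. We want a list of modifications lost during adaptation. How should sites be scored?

Comments. Thin coverage is the usual concern, but 2,000 reads per site is ample. What needs thought is that the list will be built from signals that fail to appear. A detector's silence is informative only where it would otherwise have responded, and that can differ between targets that look alike.

Scored against all 36 sites, this line would probably seem to have lost about five modifications even if nothing had changed. Excluding every chemical class with a missed member could instead hide a real loss.

Judge each site by its own behaviour in wild type. The 23S m6A2030 site is normally called, whereas m6A1618, the three m5C sites and 16S m4Cm1402 are not. Nobody knows why the two m6A sites differ, and results vary between laboratories, so check the pattern yourselves.

1. Grow, sequence and analyse the ancestor identically.
2. Start with an odds ratio of at least 2.5 and an adjusted P of at most 0.00001, and tune on its known sites, looking five nucleotides either side.
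3. Mark sites uncalled in the ancestor as undetermined.
4. Where only the adapted line lacks a call, compare error rates. A transcript-like rate supports loss, an intermediate rate suggests partial modification, and an ancestral rate suggests a threshold artefact.
5. Confirm candidates with a site-specific assay. For A2030, use SELECT and examine rlmJ and its promoter.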